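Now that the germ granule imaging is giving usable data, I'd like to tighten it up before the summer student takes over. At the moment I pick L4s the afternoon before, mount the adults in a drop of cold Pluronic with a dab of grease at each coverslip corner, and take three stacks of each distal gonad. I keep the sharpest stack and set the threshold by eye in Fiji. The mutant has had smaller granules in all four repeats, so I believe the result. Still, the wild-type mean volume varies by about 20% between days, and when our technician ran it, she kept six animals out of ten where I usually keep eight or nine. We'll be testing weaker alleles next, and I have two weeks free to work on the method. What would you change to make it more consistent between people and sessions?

I'd fix the mount first. Adults can still crawl and roll in Pluronic unless flattened to about half their width, and compression with grease depends on who presses. That could explain your uneven stacks and the technician's losses. Movement may differ between setups, so check short time-lapses of both your mounts.

Next, replace the by-eye threshold, since a 6% change in apparent diameter gives about 20% in volume. Have both of you analyze the same blinded set of existing stacks, then run it through a single macro. If the daily wild-type means converge, the problem was mostly analysis. Four concordant repeats are encouraging, but weaker alleles will need tighter measurement.

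- Mix 30 µm polystyrene beads into cold 30% Pluronic and press the coverslip evenly onto them. This suits adults 60 to 80 µm wide, which can still move with 40 µm beads. Keep the concentration and drop volume fixed, image within about ten minutes, and check that granule size holds steady under compression.
- Fix the macro's background subtraction, threshold rule and minimum object size, and measure a set region, defined in cell rows from the distal tip. Try Otsu on the whole stack histogram, checking outlines in both genotypes. If brightness differs between them, thresholding each granule at half its peak above background is safer.
- Write down the rejection rules, with example pictures of movement, damage and gonads lying too deep. Scoring the same animals independently will show whether your technician judges differently or gets poorer mounts.
- Take the first stack that passes those rules. Choosing the sharpest of three adds judgment and variable bleaching.
- Standardize temperature and timing, since germ granules respond to both. Use the same warm-up after cold mounting, a fixed imaging window, and mid-L4s picked a set number of hours earlier.
- Save the acquisition settings, avoid saturation, and image fluorescent beads each session to catch microscope changes.

In the second week, have each of you run wild type and the known mutant on three days, with genotypes coded. Use that variation to plan numbers for the weaker alleles, summarizing per animal and including day in the analysis. Some daily shift will remain, so always include same-day wild type. Keep this dataset as the student's training test.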